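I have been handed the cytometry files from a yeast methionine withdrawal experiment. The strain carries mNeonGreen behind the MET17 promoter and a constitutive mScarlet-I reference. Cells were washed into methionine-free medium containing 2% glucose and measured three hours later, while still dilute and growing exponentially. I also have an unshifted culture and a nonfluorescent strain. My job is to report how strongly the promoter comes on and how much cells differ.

A hasty ratio would mistake acidic cells for weak expressers if these cultures had lost their glucose. That loss acidifies some cells, dimming mNeonGreen while sparing mScarlet-I, and would call for a red reporter divided by forward scatter. But my cells were growing in plentiful glucose, so that trigger is absent and ordinary two-color normalization fits. I will gate single, unbudded cells, subtract background, and divide green by red for each cell. Then I will report the spread and the median change relative to the unshifted culture.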